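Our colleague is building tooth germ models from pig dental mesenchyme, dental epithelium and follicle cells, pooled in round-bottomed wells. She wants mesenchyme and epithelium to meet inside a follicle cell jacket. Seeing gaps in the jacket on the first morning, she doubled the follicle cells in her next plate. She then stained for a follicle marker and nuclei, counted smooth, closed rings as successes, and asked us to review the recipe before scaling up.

The rings do not yet show that the recipe works. A ring around mesenchyme alone would pass her test, with the epithelium stuck outside. Doubling the jacket cells could promote exactly that outcome. If they bind mesenchyme more strongly than epithelium does, the wanted interface depends on their being too few to cover it while the cells sort. The gaps she removed may have been where epithelium attached.

We recommend the following before scaling up.

1. Pair each cell type with each of the others, wait an hour and measure doublet contact angles. Larger angles suggest stronger adhesion. Measure many pairs, because individual cells vary.
2. See whether either follicle contact outranks the mesenchyme–epithelium contact. If one does, follicle cells are a competitor and should be kept scarce early.
3. Leave mesenchyme and epithelium unchanged, and seed follicle cells at half, one and two times the original number. In mouse embryo models, a mere doubling of coat cells, from about five to ten, can shut out a compartment. Those counts should not be copied to dental cells.
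4. Label all three populations on days 1 and 3. A partial early jacket is acceptable, whereas a closed one around a single tissue suggests too many follicle cells. She should not rely on longer culture to fix it, because cells can lose mobility early.
5. For every aggregate, record whether mesenchyme touches epithelium and whether the jacket contains both. Tally fragmented compartments separately, as they may reflect uneven adhesion within a population. Choose a dose that retains the interface and achieves shared coverage by the later time point.
6. Titrate again if the inner cell numbers, cell sizes or order of addition change.

Some mixed outcomes are likely at any dose. The underlying evidence is slight and not consistent between labs, so she should use these counts to check whether it holds for her tissue.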